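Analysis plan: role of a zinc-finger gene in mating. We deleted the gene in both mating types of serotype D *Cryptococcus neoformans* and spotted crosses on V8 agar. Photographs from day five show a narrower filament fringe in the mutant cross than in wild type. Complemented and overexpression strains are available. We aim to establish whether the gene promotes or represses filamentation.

The day-five photographs will not decide direction. A cross lacking a repressor can filament by about 8 hours yet finish with the narrower fringe, possibly because its response ends sooner. Our primary outcomes will therefore be onset and filamentation among well-separated cells.

We will mix partners equally, match counts across strains, and choose a dilution that separates cells while wild type still filaments. Suspensions will be spread by tilting slides thinly coated with V8 agar, then kept moist at 26°C under matched lighting. At about 8–9, 18 and 44 hours, we will photograph the interior at 100–200× and calculate filaments per microcolony in similarly dense fields. The first observation will be adjusted so that wild type has few or no filaments. Edges and parallel spots will be recorded separately.

Earlier onset with more interior filaments will indicate repression, while later onset with fewer will support promotion. Otherwise, direction stays open.

Because the reversal rests on one regulator and results vary between laboratories, we will check that overexpression has the opposite effect to deletion.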